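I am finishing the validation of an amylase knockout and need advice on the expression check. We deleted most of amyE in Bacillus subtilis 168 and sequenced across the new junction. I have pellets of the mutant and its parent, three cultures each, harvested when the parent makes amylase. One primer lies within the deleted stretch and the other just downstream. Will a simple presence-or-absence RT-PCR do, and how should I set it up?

A band's size does not reveal which locus supplied the RNA. In mammals especially, spliced messages sometimes return to the genome as retrocopies, and a transcribed copy can preserve the band after the original gene is knocked out. You are working in B. subtilis 168, a bacterium with a single amyE gene and no such processed copies. A presence-or-absence assay will do, and the mutant lanes should be empty.

1. Lyse all six pellets with a protocol suitable for Gram-positive cells and purify the RNA. Check that the ribosomal RNA is intact.

2. Treat thoroughly with DNase. The gene has no introns, so leftover chromosomal DNA from the parent would give exactly the same product as its cDNA.

3. Make cDNA from equal amounts of RNA using random hexamers, since oligo(dT) is unsuitable for bacterial messages. Set up a reaction lacking reverse transcriptase for each culture.

4. Amplify every sample with your amyE pair. Include parental genomic DNA to show that the PCR works, and water to detect contaminated reagents.

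5. Test each cDNA for a housekeeping transcript such as gyrA, so that a failed preparation cannot pass for a knockout.

6. Compare the lanes on a gel. The parent should give the predicted product only after reverse transcription. The mutant should give the housekeeping product alone. If it also gives the amyE band, restreak it, check a single colony and repeat with clean reagents, because a mixed culture or carryover is the likely cause.

The expected pattern, together with your sequenced junction, is enough to report loss of the intact amyE message. If you also need to know whether the remaining portion is transcribed, add a pair lying wholly outside the deletion.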